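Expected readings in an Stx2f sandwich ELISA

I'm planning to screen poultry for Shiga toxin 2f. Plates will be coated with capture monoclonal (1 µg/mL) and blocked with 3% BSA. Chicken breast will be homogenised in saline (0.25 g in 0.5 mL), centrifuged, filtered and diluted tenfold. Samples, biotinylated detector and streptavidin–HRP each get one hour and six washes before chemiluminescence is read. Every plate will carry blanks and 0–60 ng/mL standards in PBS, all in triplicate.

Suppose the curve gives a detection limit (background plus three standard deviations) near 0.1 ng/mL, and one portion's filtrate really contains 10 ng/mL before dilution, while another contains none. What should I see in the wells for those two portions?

Let's first work out what reaches the well. The filtrate holds 10 ng/mL, so after tenfold dilution we load 1 ng/mL. That is ten times the detection limit and near the bottom of our 0–60 ng/mL range, well away from saturation. If the response is roughly linear there, it sits about thirty blank standard deviations above background.

Our standards are in PBS, so we should ask whether chicken extract could suppress binding. To pull this sample down to the detection limit, it would have to remove about 90% of the specific signal. But we have spun out and filtered the debris, then diluted the extract to the equivalent of a few percent tissue. Capture antibodies generally work well in that much soluble protein, and it is washed away before the detector arrives. A loss of perhaps a few tens of percent is plausible as a rough estimate, which would matter near the limit but would not hide this sample.

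Could the extract instead light up the negative? Muscle contains haem proteins with peroxidase-like activity and some biotinylated proteins. However, they would have to stick to a blocked plate and survive repeated washing, and breast is low in both. Free biotin is gone before we add streptavidin. We might see a slight background shift, but nothing approaching the 1 ng/mL signal.

So we should see the positive portion's wells clearly above the blanks, at or a little below the signal for 1 ng/mL in PBS, which back-calculates to roughly 10 ng/mL in the filtrate. The toxin-free portion should read about the same as the blanks and fall below the cutoff. We would report it as not detected, with a nominal limit of about 1 ng/mL in undiluted filtrate.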